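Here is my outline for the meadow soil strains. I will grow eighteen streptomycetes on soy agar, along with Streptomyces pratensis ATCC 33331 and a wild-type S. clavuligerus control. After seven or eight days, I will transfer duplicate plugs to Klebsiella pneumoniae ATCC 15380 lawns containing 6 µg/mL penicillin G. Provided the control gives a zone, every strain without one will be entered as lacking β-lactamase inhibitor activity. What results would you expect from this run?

I expect the control to work and S. pratensis to give little or no zone, so your rule could enter a known inhibitor producer as inactive. Your dose detects clavulanic acid from S. clavuligerus. S. pratensis makes no detectable clavulanic acid, and its soy agar plugs produce zones mainly at 60 µg/mL penicillin G. A successful control therefore does not validate the blanks. I can't predict whether any meadow strains will behave the same way, but the following changes will tell you.

1. Keep your sampling time. S. pratensis activity on soy agar peaks around day 8 and is undetectable by day 12, so don't let the assay slip.
2. Prepare matched indicator plates with 0, 6 and 60 µg/mL penicillin G. This is the essential change.
3. Distribute plugs from each culture across all three doses, together with the control and sterile soy agar plugs. Incubate the plates together.
4. Before measuring, verify that the lawn is even at 60 µg/mL and that the sterile plugs have no zones. Repeat the run if either check fails.
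5. Enter a strain as a candidate if it gives a zone with penicillin and none without. A zone confined to 60 identifies one that your outline would have missed. A clear zone at 6, with none at 0, qualifies by itself.
6. Enter clearing without penicillin as antibacterial activity, and leave open whether it masks an inhibitor.
7. Enter three blank readings as activity not detected on soy agar at that age.
8. Make methanol extracts of the candidates and test them with cell-free β-lactamase and nitrocefin. Confirmation requires that the extract block hydrolysis while methanol alone does not.

Please add the 0 and 60 µg/mL plates to the outline before inoculating the cultures.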